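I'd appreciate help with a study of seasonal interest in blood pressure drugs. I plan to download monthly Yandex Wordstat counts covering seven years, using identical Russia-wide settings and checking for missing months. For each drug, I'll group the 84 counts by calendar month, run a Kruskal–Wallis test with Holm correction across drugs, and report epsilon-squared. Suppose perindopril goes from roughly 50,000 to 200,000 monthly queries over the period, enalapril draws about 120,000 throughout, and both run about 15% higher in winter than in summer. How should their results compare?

Each monthly count carries the drug's underlying search level, a seasonal factor and some noise. Grouping by calendar month discards the year, so any growth becomes scatter within each group. Kruskal–Wallis then converts the counts to ranks and asks how much of their variation lies between months.

For enalapril, little is lost. Winter and summer differ by about 17,000 queries on a flat baseline, so winters collect the high ranks. Assuming noise of 3–5%, epsilon-squared would be roughly 0.5–0.8.

For perindopril, each calendar month contains seven values spanning more than threefold, and a late summer far outranks an early winter. On a log scale, steady fourfold growth contributes a standard deviation of about 0.40, against about 0.05 for the seasonal cycle. Seasonality thus supplies only 1–2% of the variance, whereas significance requires H above 19.7, or epsilon-squared of about 0.24, even before Holm correction. Growth also lifts December about 20% above the preceding January, distorting the monthly profile.

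Further upstream, the counts inherit any seasonality in total Yandex traffic. That could explain a good part of a 15% swing, but it affects both drugs equally and does not alter their comparison.

As planned, enalapril should appear strongly and significantly seasonal, while perindopril should be nonsignificant, with epsilon-squared of roughly 0.02–0.05, despite an identical proportional cycle. The contrast would be an artefact of pooling years. Both series should first be detrended, for example by dividing by a centred 12-month moving average, or modelled as log counts with a smooth trend, month terms and autocorrelated errors. Both should then show a winter excess near 15%, which is the effect size to report. Repeating this with each drug's share of all queries would show how much exceeds the general traffic cycle.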